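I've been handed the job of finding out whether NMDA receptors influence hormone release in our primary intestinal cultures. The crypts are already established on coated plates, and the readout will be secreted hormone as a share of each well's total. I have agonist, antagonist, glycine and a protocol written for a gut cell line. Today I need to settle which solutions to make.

My instinct is to leave out Mg²⁺, since it plugs the channel at rest. But my readout needs crypts to stay put, and they can peel away quickly without it. Calcium won't reliably hold them, and a cell line's tolerance tells me nothing. Anything lifting during stimulation would be missing from my lysate, making release look greater.

I'll therefore make all washes with 1.2 mM Mg²⁺ and treat that as my stimulation default. The detachment evidence is slight and the integrin explanation unproven, so I'll rehearse the entire assay on spare wells at 1.2, 0.6, 0.3 and 0.1 mmol/L. I'll go only as low as leaves before-and-after field counts, LDH leakage, baseline secretion and the forskolin/IBMX response unchanged.

If nothing lower passes, I can try mild KCl depolarization with its own controls, or a tolerant line verified to express the subunits and my hormone. I mustn't call the receptors absent just because nothing happens in Mg²⁺. On each real run I'll recheck attachment, spin the supernatants and compare hormone totals before believing an increase.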